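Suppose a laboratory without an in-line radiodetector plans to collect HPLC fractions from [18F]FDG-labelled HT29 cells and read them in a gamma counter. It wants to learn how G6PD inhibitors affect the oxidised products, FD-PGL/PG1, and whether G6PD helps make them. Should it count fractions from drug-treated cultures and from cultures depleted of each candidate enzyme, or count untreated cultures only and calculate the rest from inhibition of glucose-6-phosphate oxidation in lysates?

Most people would first multiply the untreated signal by the fraction of lysate activity that survives the drug. Consider, though, where the counts originate.

After background and decay correction, the product share is S = P/T, where P is the activity in the FD-PGL/PG1 tubes and T is the activity in all tubes. P equals product formed minus product removed, and formation requires transport, phosphorylation and oxidation of FDG-6-phosphate. The lysate assay measures only oxidation, with a different substrate. It therefore cannot fix even the sign of the change in S.

Indeed, DHEA and G6PDi-1 increase both S and uptake in HT29, whereas drug-free G6PD knockdown decreases S and H6PD knockdown has little effect.

It follows that S must be measured directly, and locally, since laboratories' results disagree. Incubate intact cells with FDG plus inhibitor or vehicle for 1 h, initially at 1 g/L glucose, and obtain S and uptake per cell. To assign the enzyme, compare S 72 h after separate 12.5 nM G6PD, H6PD and non-targeting siRNA transfections, confirmed by immunoblot. Take the first option.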